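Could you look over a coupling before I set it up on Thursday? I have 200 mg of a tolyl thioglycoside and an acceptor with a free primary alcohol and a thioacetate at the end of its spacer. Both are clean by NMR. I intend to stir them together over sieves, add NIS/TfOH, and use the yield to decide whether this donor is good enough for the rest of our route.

A poor yield from that experiment could make you discard a perfectly good donor. Your promoter seeks out sulfur and probably attacks the spacer's thioester as well, so premixing may leave hardly any glycoside. Switching promoters in the same mixture may fail too. Letting the donor consume the promoter first can bring the yield to roughly 70%.

Dry the donor alone in dichloromethane (0.1 M) over activated 4 Å sieves for 30 minutes. At −78 °C, add 3 equivalents of AgOTf in 1:1 ether/dichloromethane, followed five minutes later by exactly 1.0 equivalent of p-toluenesulfenyl chloride. Hold back the acceptor until the color has faded and TLC shows no donor. Then introduce 0.9 equivalent slowly in dichloromethane and warm to −20 °C over an hour. When it is consumed, quench with diisopropylethylamine and filter through Celite.

Judge the donor by isolated product whose mass and thioacetate you have verified. Few linkers have been examined and the mechanism is unproven, so try a small portion first.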